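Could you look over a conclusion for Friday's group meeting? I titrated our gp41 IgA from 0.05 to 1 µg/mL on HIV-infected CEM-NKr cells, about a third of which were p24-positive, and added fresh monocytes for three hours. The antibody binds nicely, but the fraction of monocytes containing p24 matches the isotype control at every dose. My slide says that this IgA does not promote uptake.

That slide could write off an active antibody. A flat curve is what you might get with any antibody on CEM-NKr cells, probably because a monocyte cannot wrap around something that big. Your infection level is already adequate.

Repeat the same doses and timing on infected primary CD4+ T cells, whose smaller size makes them the better starting choice, and subtract the isotype percentage at each dose. Keep the line on the plate as a check, since reports about it conflict. Uptake with primary cells alone would put the blame on your original targets.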